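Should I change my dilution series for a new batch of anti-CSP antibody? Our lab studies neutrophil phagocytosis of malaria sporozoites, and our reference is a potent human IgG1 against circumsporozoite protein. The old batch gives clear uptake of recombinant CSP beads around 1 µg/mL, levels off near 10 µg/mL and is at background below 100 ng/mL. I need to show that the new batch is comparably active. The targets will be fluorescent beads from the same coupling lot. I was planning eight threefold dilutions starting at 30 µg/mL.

Your series is suitable. A large downward shift becomes advisable when you take a potent anti-CSP antibody from beads to live sporozoites. Those parasites can be taken up at a few ng/mL, well below the point where bead activity disappears, so a range borrowed from beads probably overshoots.

Your targets, however, are beads from the same lot that produced the existing curve. That curve is the right guide, and centering on low ng/mL would put most of your wells at background.

Eight threefold points starting at 30 µg/mL end at about 14 ng/mL, covering your plateau, transition and baseline. Run the old and new batches side by side in replicate, using the same neutrophil preparation. Keep the bead count, volume, washes and incubation times as before, and include no-antibody and irrelevant IgG1 controls.

Fit both curves, check that their slopes and plateaus are similar, and compare their midpoints against your usual acceptance limits. Rerunning the old batch lets you separate a batch difference from ordinary variation between donors or days.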